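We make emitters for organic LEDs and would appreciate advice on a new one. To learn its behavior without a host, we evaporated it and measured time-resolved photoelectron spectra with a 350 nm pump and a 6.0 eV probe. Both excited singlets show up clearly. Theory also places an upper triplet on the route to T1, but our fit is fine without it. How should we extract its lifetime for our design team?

These data may place no limit on that lifetime. Your clear singlet bands show only that those configurations can be ionized. A triplet with no low-lying singlet equivalent may have a deeper hole, which normally survives ionization and demands a higher cation state.

Ask your theorist for every state's leading configuration and the cation state left after removing its excited electron. Have both energies computed at that excited state's geometry. If their difference approaches or exceeds 6.0 eV, the state could be well populated yet undetected, and refitting will not recover it.

In that event, book an extreme-ultraviolet probe and search at high binding energies. Start now with broadband transient absorption in an alkane, keeping 350 nm excitation and using magic-angle polarization, blank subtraction and chirp correction. Fit for linked picosecond decays and rises, check assignments against calculated spectra, and change solvent to help exclude cooling. Give the designers those numbers as solution values, with the explanation marked unconfirmed.

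If all the gaps fall well below 6.0 eV, investigate rapid emptying or overlapping bands instead.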